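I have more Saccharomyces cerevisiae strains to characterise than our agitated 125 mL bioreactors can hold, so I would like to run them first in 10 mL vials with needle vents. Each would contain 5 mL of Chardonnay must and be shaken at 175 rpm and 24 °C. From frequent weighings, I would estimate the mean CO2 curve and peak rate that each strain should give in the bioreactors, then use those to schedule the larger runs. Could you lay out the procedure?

Your target is the kinetics of an agitated bioreactor, and that makes shaken 5 mL vials the right choice. They resemble agitated 125 mL vessels in mean kinetics and, except for lag phase, in repeatability.

Shaking becomes a concern when the priority is the tightest possible replicates or a comparison of end products. Static 5 mL repeats better, while shaken 3 mL gives acetic acid and acetaldehyde far above wine levels despite ordinary mean curves. Experience differs between labs, so for those purposes you would check scatter and concentrations in parallel static and shaken vials. For your purpose, static vials would ferment more slowly and mislead your schedule.

Proceed as follows:

1. Mix one batch of must thoroughly, preferably the batch intended for the bioreactors, and dispense 5 mL per vial.
2. Prepare all precultures alike and inoculate at the cell density used in the larger vessels, with your normal number of replicates.
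3. Cap the vials, fit 26G needles clear of the liquid, and record the starting masses.
4. Assign shaker positions at random and incubate at 175 rpm and 24 °C, using the same temperature for the later bioreactor runs.
5. Weigh several times daily during vigorous fermentation, and continue until the masses level off.
6. Divide each cumulative loss in grams by 0.005 L to obtain CO2 released in g/L.
7. Fit a smooth curve for each vial. Take its steepest slope as the peak rate, and note when it reaches its plateau.
8. Report each strain's mean curve, peak rate and finishing time with their spread. Report lag separately, without treating its scatter as a forecast of bioreactor scatter.

Keep the fill and the shaking that you proposed, and book the bioreactors from the resulting mean curves.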